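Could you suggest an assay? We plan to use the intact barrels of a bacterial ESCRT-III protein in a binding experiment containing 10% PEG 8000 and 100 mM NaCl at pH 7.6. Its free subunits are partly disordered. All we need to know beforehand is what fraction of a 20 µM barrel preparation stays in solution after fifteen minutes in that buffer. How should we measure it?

This resembles a test that can mislead. Assembly probably ties up the flexible regions needed for condensation, so crowded barrels can aggregate even though their subunits could form droplets. Someone asking about droplets would have to separate the subunits with urea first.

Your barrels may well clump, but that cannot falsify your answer. You want to know how much of the intact material remains available, and protein lost to clumps is part of what you are measuring.

Add PEG and salt directly to the protein as purified. Wait fifteen minutes, spin briefly at a speed that leaves barrels suspended in plain buffer, and compare the supernatant with the input on a gel. Run a sample without PEG alongside, and report the fraction remaining.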